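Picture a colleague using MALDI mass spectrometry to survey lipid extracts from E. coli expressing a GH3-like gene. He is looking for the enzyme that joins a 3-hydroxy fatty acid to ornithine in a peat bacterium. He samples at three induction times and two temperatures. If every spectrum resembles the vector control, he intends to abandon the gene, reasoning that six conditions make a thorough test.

All six conditions rely on living cells to provide the substrates. The related enzyme OlsH can seem silent in E. coli, though documentation is scant, while working well in supplemented lysate. His enzyme might too.

He should incubate expression and control lysates with ornithine, ATP, Mg²⁺ and fatty acid, then analyse the extracted lipids. Palmitate and the expected hydroxy acid each need their own reaction, since the latter gives OlsH a much poorer signal. The gene should stay on his list until both have been tried.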